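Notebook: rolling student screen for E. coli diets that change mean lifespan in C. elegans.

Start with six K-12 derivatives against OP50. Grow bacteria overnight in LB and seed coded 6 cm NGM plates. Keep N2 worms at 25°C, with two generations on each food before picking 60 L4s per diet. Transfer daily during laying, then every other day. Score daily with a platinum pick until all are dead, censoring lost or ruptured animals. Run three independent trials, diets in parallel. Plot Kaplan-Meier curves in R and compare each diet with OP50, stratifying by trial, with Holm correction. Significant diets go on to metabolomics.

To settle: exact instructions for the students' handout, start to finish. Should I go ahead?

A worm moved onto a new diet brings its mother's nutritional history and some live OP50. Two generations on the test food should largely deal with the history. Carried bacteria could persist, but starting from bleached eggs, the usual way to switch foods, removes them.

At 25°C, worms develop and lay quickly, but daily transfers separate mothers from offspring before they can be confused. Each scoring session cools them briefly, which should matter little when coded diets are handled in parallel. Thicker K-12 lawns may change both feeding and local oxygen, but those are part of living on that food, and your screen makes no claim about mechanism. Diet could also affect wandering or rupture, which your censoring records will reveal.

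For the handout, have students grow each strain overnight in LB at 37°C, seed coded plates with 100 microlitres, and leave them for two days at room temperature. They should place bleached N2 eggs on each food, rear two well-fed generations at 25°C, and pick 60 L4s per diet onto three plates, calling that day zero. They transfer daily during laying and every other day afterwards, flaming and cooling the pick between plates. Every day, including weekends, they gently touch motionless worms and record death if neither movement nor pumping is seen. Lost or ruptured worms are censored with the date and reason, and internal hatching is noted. That leaves the test, which your notes do not name. Would R's default, log-rank, detect the way a food changes mean lifespan? It works best when death rates differ by a constant ratio throughout life. Live strains at 25°C could instead differ in how many young adults they kill, with the survivors lasting about equally long. Late deaths would then wash out the early difference, and the screen would risk discarding diets that really shift the mean.

I would go ahead with a generalized Wilcoxon test, which emphasizes early deaths, fixed in advance as primary. After three independent trials, students plot Kaplan-Meier curves, run trial-stratified survdiff with rho = 1 against OP50, and apply Holm correction to the six comparisons. That result selects diets for metabolomics, with mean differences and log-rank results reported beside it.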